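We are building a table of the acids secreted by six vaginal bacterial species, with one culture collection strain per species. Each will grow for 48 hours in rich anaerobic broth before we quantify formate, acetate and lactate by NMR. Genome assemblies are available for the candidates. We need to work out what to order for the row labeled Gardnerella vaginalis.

Most people would order the type strain. But consider how a peak arises. Secretion requires working enzymes, and those come from the genome in the tube, which type status does not guarantee is intact. ATCC 14018, the type strain, carries a premature stop in its pyruvate formate-lyase gene and yields no detectable formate. Your table would therefore omit a nutrient that UPII 315-A and other Gardnerella supply and a neighboring anaerobe consumes. It follows that you should read each candidate's relevant coding sequences, confirm secretion above a medium blank, and only then consider type status.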